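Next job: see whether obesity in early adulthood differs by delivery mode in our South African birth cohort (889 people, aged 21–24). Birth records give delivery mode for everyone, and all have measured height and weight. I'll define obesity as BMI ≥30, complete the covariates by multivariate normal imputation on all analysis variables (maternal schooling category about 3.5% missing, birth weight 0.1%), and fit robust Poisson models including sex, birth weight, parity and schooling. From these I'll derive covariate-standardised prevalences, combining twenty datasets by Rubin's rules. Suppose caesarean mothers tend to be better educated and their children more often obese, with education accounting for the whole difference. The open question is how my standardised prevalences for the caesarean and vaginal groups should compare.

I start from what standardisation does: it predicts obesity for everyone under each delivery mode, holding the covariate distribution fixed. If schooling explains the whole crude difference, giving both groups the same schooling distribution should remove it.

I do wonder about imputing a categorical variable under a normal model, which can produce fractional categories and weaken adjustment. But 3.5% is only about 31 people, and birth weight is missing for about one. Delivery mode and obesity are complete and included in the imputation, so their associations with schooling are largely preserved. Even poor imputations would leave only a few percent of the confounding uncorrected, roughly a few tenths of a percentage point from a ten-point crude gap.

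I also consider whether the schooling categories are too coarse. That would matter if substantial educational differences persisted within them, but nothing here suggests so, and entering the categories as indicators avoids forcing a linear trend.

I therefore expect the standardised prevalences to be about equal, with a ratio near 1 and a difference near zero, within sampling error. The caesarean estimate should fall from its crude value and the vaginal estimate rise, both towards the overall cohort prevalence, with the smaller group moving further.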